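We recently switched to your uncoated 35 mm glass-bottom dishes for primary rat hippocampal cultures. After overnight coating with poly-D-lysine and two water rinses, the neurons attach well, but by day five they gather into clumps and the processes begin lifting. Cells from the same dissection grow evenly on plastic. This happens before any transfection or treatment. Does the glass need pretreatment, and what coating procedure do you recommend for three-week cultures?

Yes, pretreating the glass should help. Good attachment followed by clumping, with healthy cells on plastic, usually means the coating is not holding on the glass.

Cover the glass with 1 M HCl for 15 to 30 minutes at room temperature, then rinse three times with sterile PBS and three times with sterile water. Add poly-D-lysine of 70 to 150 kDa or higher, at 0.5 to 1 mg/mL in 0.1 M borate buffer, pH 8.5, and leave it overnight without letting it dry. Wash four times with water, including one soak of an hour, since free polymer is toxic. For three-week cultures, follow with laminin at 5 to 10 µg/mL for two hours at 37°C, and keep the surface wet until plating.

Seed about 25,000 to 50,000 cells per square centimeter in the glass well, let them attach for one to two hours, then add serum-free Neurobasal with B-27 to 2 mL. Gently replace a third to half once or twice weekly. These dishes evaporate quickly, so keep them inside a larger covered dish alongside an open dish of sterile water.

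If lifting persists, replace the poly-D-lysine with 0.05 to 0.1% polyethyleneimine in borate buffer for one hour, rinsed thoroughly. Testing both coatings on your next dissection should show you the better one by day seven.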